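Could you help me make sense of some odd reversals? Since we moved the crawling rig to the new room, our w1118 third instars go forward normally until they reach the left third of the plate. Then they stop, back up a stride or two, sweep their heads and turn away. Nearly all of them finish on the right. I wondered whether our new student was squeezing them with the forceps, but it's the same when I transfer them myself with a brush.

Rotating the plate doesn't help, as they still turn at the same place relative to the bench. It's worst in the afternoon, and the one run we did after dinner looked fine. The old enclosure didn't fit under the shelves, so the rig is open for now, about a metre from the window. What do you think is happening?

They're almost certainly avoiding light from the window. Stopping, backing up and head sweeping is classic behaviour at a light boundary, and w1118 larvae still sense light. Sun warming that side is the runner-up, and would also disappear after dinner.

1. Tomorrow afternoon, alternate uncovered runs with runs under a cardboard box, using fresh plates. An even spread under the box implicates the window.
2. If the bias persists, measure the agar temperature on both sides, since a sunlit bench stays warm. Move the rig if they differ by more than about half a degree.
3. For a lasting fix, build a low blackout enclosure and film under infrared.

I'd repeat the daytime runs collected since the move, as their speeds and turn rates will be affected too.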